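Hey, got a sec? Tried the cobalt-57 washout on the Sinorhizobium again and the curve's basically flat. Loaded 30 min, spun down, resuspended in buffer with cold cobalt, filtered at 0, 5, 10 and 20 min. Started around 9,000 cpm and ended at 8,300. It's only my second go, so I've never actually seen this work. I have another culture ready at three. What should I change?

My best bet is that the cells have no energy for export, if that's plain buffer. At three, chase in growth medium with a carbon source, at 30 °C with shaking. Keep a portion in your old buffer for comparison.

The next possibility is that the quick release happens during the spin, before your zero. Filter a sample before spinning and count the supernatant. If much is lost there, start the chase by diluting the loaded cells tenfold instead, and sample at 0, 1, 2, 5, 10, 20 and 60 minutes.

Third, the label may be locked away. Sinorhizobium puts cobalt into B12, which won't exchange, and tracer alone may not induce the exporter. Load a second portion for just 5 to 10 minutes with about 10 µM cold cobalt, ideally after an hour's pre-exposure at that concentration. If only this portion releases label, trapping or poor induction was the problem.

Run a cell-free blank too, since cobalt stuck to the filter also gives a flat line. Prewet the filters and wash twice with ice-cold buffer containing 1 mM EDTA. Count the filtrates, where a small release is easier to see.

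If everything stays flat with a low blank, check the cold cobalt concentration before raising it. A chase near the level that inhibits growth might overload the cells and slow label loss, so if yours is that high, compare a tenfold weaker one. Otherwise, try overnight growth with cobalt and a two-hour chase. The cells may simply retain it well.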